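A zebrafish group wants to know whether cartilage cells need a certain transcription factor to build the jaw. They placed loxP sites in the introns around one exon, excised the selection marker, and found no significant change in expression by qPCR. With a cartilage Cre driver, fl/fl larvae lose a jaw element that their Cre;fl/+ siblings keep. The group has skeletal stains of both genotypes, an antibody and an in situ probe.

**Question 1. Do the stains establish that the factor acts in cartilage?**

No. The groups differ both in cartilage deletion and in whether the rest of the body has an untouched copy. If the insertions disable the gene, homozygotes could lose the element without any recombination. Introns can hold regulatory and RNA-processing signals, marker excision leaves the loxP sites behind, and qPCR measures a fragment of RNA that may never yield protein. An allele can therefore pass all these checks and be almost null. This is known to be possible in mice, but its frequency is uncertain, so the fish line needs its own test.

**Question 2. What should the group do next?**

The priority is to examine protein and jaws in fl/fl fish lacking Cre.

1. Incross Cre-free heterozygotes and compare the homozygote count with one quarter of the total. If juveniles are scarce, genotype embryos.
2. Score jaws in stage-matched wild-type, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl larvae.
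3. Before the element is lost, apply probe and antibody to adjacent sections, having checked whether the antibody binds paralogs. RNA without protein in Cre-negative homozygotes indicates a faulty allele. RNA loss with Cre confirms recombination without showing that it caused the defect.
4. Inspect Cre-negative homozygotes for any known null defects in other organs, which would support widespread loss of function.

**Question 3. What can they conclude from each outcome?**

Normal protein and jaws without Cre support a requirement in the recombined lineage, which they should map with a reporter. An intermediate defect means that they should report a hypomorphic background and assign only the extra damage to local deletion. Equal defects with and without Cre indicate a constitutive hypomorph. That line still shows that the jaw needs the gene, but finding where it acts takes a better allele or tissue-specific rescue.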